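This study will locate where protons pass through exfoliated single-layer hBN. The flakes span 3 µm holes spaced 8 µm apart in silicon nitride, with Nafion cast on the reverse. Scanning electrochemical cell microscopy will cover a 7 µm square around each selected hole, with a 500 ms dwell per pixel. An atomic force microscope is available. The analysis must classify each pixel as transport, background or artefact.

A quick split into hole and substrate would mislabel any real current on supported wrinkles as background or leakage. The space under a wrinkle can link the crystal to Nafion, probably through water, although evidence remains scant. We will therefore image topography after casting, take in the surrounding holes, and register it to each current map. Active lines following ridges to any hole will count as probable transport. Supported activity without that link will be examined for leaks or damage. Only flat supported pixels clear of ridges and rims will define background.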